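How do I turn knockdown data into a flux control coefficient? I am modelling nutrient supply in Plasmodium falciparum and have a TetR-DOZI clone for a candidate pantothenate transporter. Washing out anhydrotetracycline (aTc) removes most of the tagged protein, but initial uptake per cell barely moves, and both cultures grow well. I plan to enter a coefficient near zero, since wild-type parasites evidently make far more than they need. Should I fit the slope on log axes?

**Best answer:** Log axes are right, but your slope describes wild type only if your starting point does. A clone on aTc can already transport poorly because of incomplete translation, its tag or drug selection, and rich medium can hide that. Two equally defective cultures would give you the same flat line.

Before fitting, measure uptake per cell, P, in the unmodified parent and the clone, each with and without aTc. Match stages, and allow about four weeks off any blasticidin S, which can suppress permeability. Then calculate these ratios with confidence intervals:

B = P(clone, +aTc)/P(parent, +aTc)

W = P(clone, −aTc)/P(clone, +aTc)

Provided aTc leaves the parent unaffected, B × W is the share of normal uptake left after washout. Put your abundance axis on the parent's scale too, using an antibody against the native protein, since the parent has no tag.

If B is near one and starting abundance is normal, fit your slope. If B is low, do not enter zero. You have shown only that depleting an impaired clone does no further detectable harm, which is no evidence of spare capacity in wild type.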